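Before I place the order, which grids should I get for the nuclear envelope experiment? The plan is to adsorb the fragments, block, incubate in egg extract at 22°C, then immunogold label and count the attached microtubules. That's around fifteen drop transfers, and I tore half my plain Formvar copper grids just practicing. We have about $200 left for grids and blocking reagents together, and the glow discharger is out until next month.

Get carbon-coated Formvar on 300 mesh nickel. The carbon and small squares help the film survive repeated transfers, and nickel tolerates long incubations, whereas copper can corrode and leach into the extract. Fifty should cost roughly $70 to $120, though check current prices. Spend the rest on BSA and cold-water fish gelatin, and borrow antimagnetic tweezers, since nickel clings to ordinary ones.

You can manage without glow discharge, because membrane fragments usually adsorb to untreated carbon. Allow 10 minutes, and stain one grid to check coverage before committing any extract. If it's sparse, float grids on 0.01% poly-L-lysine for five minutes and rinse with water first. That can also capture microtubules, so include a grid without fragments. Block with 1% BSA for 15 minutes in an extract-compatible buffer, and add 0.1% fish gelatin for the antibody steps. If you block on ice, repeat it at 22°C with protease inhibitors before the extract, since cold-blocked Formvar can catch microtubules once warmed and inflate counts. That may not apply to carbon at 22°C, so check that a blocked grid without fragments stays nearly bare in extract, even if you skip polylysine.

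For the transfers, float the grids film side down on 30 to 50 µl drops on Parafilm in a humid chamber, keeping their backs dry. Moving them with a wire loop avoids most tweezer damage. Fix after the extract, at room temperature, so the microtubules survive labeling, and check that your antibody tolerates the fixative. Finish with water rinses before uranyl acetate.

Gold grids with the same film are better if magnetism is a nuisance, but they cost more and bend easily. Choose 400 mesh nickel if your practice films still tear with a loop, accepting that more long microtubules will disappear behind the bars. Your remaining copper grids will do for that rehearsal before you order.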